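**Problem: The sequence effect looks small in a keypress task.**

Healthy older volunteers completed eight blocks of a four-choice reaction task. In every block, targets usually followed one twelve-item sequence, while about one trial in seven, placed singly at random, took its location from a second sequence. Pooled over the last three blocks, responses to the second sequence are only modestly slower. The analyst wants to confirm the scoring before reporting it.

**Action:** Keep the pooled comparison. For each volunteer, subtract the median correct reaction time on main-sequence trials from the median on second-sequence trials in the same three blocks. Report the average difference and its confidence interval.

**Reason:** A small effect deserves suspicion when a new sequence takes over for an entire block and loops. Predictions can start shifting after two or three loops, and they need time to shift back when the original resumes. Contrasting whole blocks then tends to understate the disruption, and initial cost, adaptation and recovery need their own scores.

Here, the second sequence supplies only scattered single trials, at the same rate throughout the session. It never runs through a loop, and the main sequence never goes away. There is consequently no changeover after which to place an early window, and no recovery period to remove. Using only the first few unusual trials would simply sacrifice precision.

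**Routine checks:** Verify the trial labels and compare error rates between the two trial types. If these are in order, report the modest effect as it stands.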